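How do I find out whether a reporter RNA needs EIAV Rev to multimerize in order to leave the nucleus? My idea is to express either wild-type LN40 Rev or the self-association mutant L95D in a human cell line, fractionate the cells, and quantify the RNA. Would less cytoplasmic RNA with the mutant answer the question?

It would not. In human lines, L95D also loses nuclear localization and fails even on mat, a short transcript that tolerates poor multimerization. Use normally localized E109K (LN40 numbering). Alternatively, partly restore L95D's localization with a C-terminal SV40 nuclear localization signal, and tag wild type identically.

Both alternatives do worse on longer RNAs, with no shared cutoff, so test your actual reporter beside mat. Measure cytoplasmic, nuclear and total RNA, including wild-type and no-Rev controls. Conclude dependence if your reporter's export falls clearly further below wild type than mat's does.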